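Can a measurement manufacture what it finds? In DNA footprinting, chemicals cut a strand at particular bases to make a ladder of bands. Reactions meant for guanine and adenine also cut at the thymine substitute aminoallyl-dU, for unknown reasons, and the extra rungs get misassigned.

In synthesis, hydrochloric acid used to remove a protecting group can also exchange bromine for chlorine on a very electron-rich ring, probably by first releasing the bromine. Both treatments reach a group that was assumed to be a bystander.

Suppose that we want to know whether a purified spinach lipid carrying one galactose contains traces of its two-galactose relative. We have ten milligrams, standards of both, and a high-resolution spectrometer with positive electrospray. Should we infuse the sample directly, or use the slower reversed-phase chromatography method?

Electrospray is the treatment here, and the sugar linkage is the supposed bystander. If sugar moves between molecules, a pure preparation could be rejected as contaminated.

There is a precedent in bacterial rhamnolipids, where electrospray can apparently add a rhamnose as well as remove one, probably by reattaching released sugar. Whether galactolipids do likewise needs testing. Choose chromatography, because infusion offers no retention times to distinguish the cases. Confirm that the standards separate, then overlay the traces 162.053 Da apart. A weak heavier ion exactly following the main peak is a suspected artifact, and not automatically its parent. If the source makes it, the pure one-galactose standard should yield it too at a similar concentration.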